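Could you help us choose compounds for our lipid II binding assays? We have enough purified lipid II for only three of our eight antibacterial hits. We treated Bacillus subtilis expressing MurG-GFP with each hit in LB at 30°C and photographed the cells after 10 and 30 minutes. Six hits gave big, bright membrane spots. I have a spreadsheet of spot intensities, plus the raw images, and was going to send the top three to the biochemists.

Rank them on the signal outside those spots. Depolarization also gives large MurG foci, apparently by gathering the fluid membrane domains MurG occupies, so brightness could send your lipid II to an ionophore.

Check that cells were treated near OD600 0.3, at doses slowing growth by 50–70% without lysis, and discard phase-pale cells. Run three references, and score large foci, small foci and cytosolic fluorescence separately.

- Valinomycin (start near 10 µg/mL with 300 mM KCl and a matching medium control) leaves small foci, though fewer with time.
- Vancomycin eliminates small foci.
- Nisin also releases MurG into the cytosol.

Shortlist hits resembling vancomycin or nisin. These qualitative patterns rest on one drug per class, so test all six further before committing material. Measure depolarization with both DiSC3(5) and GFP-MinD, since either can mislead alone. Then overlay GFP-MreB images taken 30 seconds apart, judging only unclustered, membrane-bound signal. Complete overlap indicates arrested wall synthesis. Send forward hits that arrest MreB, including any that also depolarize, as nisin does.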